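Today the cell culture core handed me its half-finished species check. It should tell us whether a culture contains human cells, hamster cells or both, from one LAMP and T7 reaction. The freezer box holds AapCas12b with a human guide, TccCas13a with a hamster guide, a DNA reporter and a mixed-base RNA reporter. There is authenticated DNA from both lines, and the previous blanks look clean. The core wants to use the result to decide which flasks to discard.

My worry is throwing away a perfectly good human culture. Human DNA activates AapCas12b, which can then chew through mixed-base RNA and mimic a hamster signal. It would look just like contamination, yet fresh reagents would never clear it. Those clean blanks only show what happens while Cas12b is idle.

Others have had mixed experiences with this combination, so I won't redesign on suspicion. Tomorrow I'll load the whole reaction with plenty of authenticated human DNA and compare the hamster trace with a no-target tube. A baseline trace lets me keep TccCas13a.

Should it rise, I'll repeat without Cas13a to confirm the source. Then I'll pair AapCas12b and poly(T) with HheCas13a and poly(U), an RNA that AapCas12b leaves alone. I can't assume HheCas13a will perform in one pot, so primer and guide screening comes before adoption. TccCas13a could stay only as an internal control for mammalian DNA, since a human signal validates the sample anyway. Before anyone discards a flask, I want correct calls on blanks, single targets and every mixture.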